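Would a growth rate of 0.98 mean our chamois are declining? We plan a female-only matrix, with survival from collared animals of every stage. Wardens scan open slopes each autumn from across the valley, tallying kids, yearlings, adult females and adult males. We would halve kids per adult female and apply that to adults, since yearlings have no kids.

Best answer: Most people would ask whether emigrants are being scored as dead, but collars distinguish those fates.

I would look at the rate's denominator, which is sorted by eye. When similar nonmembers slip into a denominator, the rate falls, and multiplying it by true members alone loses part of the total.

Wild sheep surveys probably record a varying share of yearlings of both sexes as adult females, despite having a yearling column. If your wardens do likewise, a stable herd could come out at 0.98. Check whether recorded yearlings fall short of last year's kids times their survival.

Before declaring a decline, calculate R as kids divided by adult females plus all yearlings, a sum that this confusion cannot change. Then model female kids as 0.5 × R × (A + 2Y), with A and Y the adult and yearling females at the same census as the kids. Yearling females enter twice, without breeding, to restore an assumed equal number of males.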